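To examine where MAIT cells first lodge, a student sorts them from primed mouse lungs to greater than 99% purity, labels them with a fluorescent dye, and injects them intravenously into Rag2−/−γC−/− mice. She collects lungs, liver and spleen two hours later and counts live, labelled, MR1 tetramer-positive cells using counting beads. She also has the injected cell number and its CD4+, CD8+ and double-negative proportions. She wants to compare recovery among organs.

Question 1. When does a highly pure MAIT graft need further cleanup?

It needs cleanup when an effect will be attributed to it after weeks in an empty host, where conventional contaminants can grow to about a tenth of the T cells. Brief early anti-CD4 plus anti-CD8 treatment removes them while largely preserving eventual MAIT frequency and subset proportions, even though many MAIT cells express those targets.

Question 2. Does that concern apply to these mice?

No, because the organs are collected after two hours. Contaminants cannot multiply appreciably in that time, so the usual purity check and tetramer gate are sufficient. Depleting antibodies would add nothing useful and could mask staining or disturb early recovery. Preservation in an expanded graft says little about the first hours.

Question 3. How should she analyse her counts?

She should use the standard calculation: percentage recovery equals 100 times the labelled MAIT cells recovered from an organ, divided by the number injected. She can repeat this for each subset using its own input number, remembering that extraction efficiency differs among organs.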